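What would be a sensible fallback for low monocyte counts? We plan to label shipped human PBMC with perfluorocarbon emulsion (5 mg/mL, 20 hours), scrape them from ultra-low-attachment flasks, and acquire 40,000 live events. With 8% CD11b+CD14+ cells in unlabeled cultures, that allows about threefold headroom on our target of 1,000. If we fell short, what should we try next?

Best answer: Think about what never reaches your tube. When a target gathers in the part of a culture that you discard, even flawless measurement reads low. People tracking breakdown of the lipid sulfatide underestimate it if they pour off the medium, because most products have moved there.

For you, the overlooked place may be the plastic, which labeled monocytes seem to grip. Internalized CD14 is another unproven possibility. Either could leave you short even after doubling the run.

This labeling can shrink the measured fraction 8- to 17-fold, scraping and good viability notwithstanding. As a preliminary estimate, allow for 5–12% of baseline, meaning only 160–380 monocytes in your run. Stain enough for 250,000 live events and stop on the monocyte gate. Separately, compare absolute monocyte yields against unlabeled cultures, stain a cold EDTA rinse, and include CD33 with HLA-DR. No harvesting fix is validated, so if cells are missing, flag those you counted as possibly unrepresentative.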